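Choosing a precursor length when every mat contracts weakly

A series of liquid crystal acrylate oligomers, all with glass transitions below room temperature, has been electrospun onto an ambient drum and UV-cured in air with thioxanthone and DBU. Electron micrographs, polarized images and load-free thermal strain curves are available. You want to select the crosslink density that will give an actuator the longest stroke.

Before ranking formulations, respin them with the collector near 50 °C, keeping below each uncured clearing point. Load-free stroke requires alignment captured at gelation, so your present ranking may partly reflect slow curing. Although heat hastens relaxation, it seems to hasten crosslinking more, and can preserve both orientation and separate fibers. This effect has only qualitative support, so retain unheated controls. Wash all mats in dichloromethane and repeat both kinds of imaging. Then compare strain under the better condition, expecting sparse networks to lose alignment and very dense ones to barely move.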